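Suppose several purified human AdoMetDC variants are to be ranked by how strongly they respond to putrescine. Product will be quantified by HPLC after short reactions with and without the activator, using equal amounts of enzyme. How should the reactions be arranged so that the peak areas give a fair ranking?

In a short reaction, the blank-corrected peak area is proportional to rate multiplied by assay time. Well below Km, the rate is approximately e[E][S], where e is the apparent catalytic efficiency. With concentrations and assay times matched, the ratio of areas is therefore

R(t) = e(with putrescine, t) / e(without putrescine, t),

where t is the incubation time before substrate is added.

Immediate mixing measures R(0). For purified T. brucei AdoMetDC, the numerator reportedly reaches its full value after 2 h at 37°C while the denominator holds steady, so R(0) risks being too low. For human variants, that is grounds for testing whether either term depends on t.

Two terms at two times require four conditions. Assay each variant with and without 4 mM putrescine, after a brief warm-up and after 2 h at 37°C.

If the numerator does not rise, waiting is unnecessary. If it rises, preincubate both arms, so that any shared factor cancels. If the denominator falls, decay can inflate R, so shorten t. Run these four conditions on every variant before fixing the timing for the ranking.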